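Immunologists culture mouse marrow with the growth factor GM-CSF to obtain dendritic cells. They usually harvest after a week, which suits one kind of progenitor. Another kind peaks only after the second week, probably because it passes through several intermediate stages, and so it looks barren. Any timetable built around quick performers can make slow ones seem unable to perform.

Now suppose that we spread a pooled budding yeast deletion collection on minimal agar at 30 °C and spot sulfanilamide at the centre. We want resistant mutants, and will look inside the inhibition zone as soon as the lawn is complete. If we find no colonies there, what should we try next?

Look at who sets our clock. The lawn, growing where drug is scarce, is our quick progenitor. Resistant cells inside the zone may still be partly inhibited, and they are our slow one. We could throw away exactly the mutants that we came for.

So first try waiting. With E. coli, sulfonamide plates need about a week where other antibiotics need 48 hours. Yeast may have a different timetable, which we must measure. Keep the plates from drying and count colonies daily for at least seven days. Run parent-only plates equally long, since fading inhibition and spontaneous mutation can also yield latecomers. Pick colonies once the library's lead over the parent has levelled off.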